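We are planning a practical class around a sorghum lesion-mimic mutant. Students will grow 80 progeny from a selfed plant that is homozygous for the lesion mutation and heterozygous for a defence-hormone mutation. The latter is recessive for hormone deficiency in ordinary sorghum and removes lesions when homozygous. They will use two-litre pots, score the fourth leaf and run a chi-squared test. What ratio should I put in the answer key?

Leave that entry open for now, because you know the allele's dominance only for a different measurement in a different background. A heterozygote can have nearly normal amounts of a signal and still fall below the level required for an all-or-nothing response.

In your class, about 40 plants will have one working copy of the hormone gene. If that sustains cell death, students should see about 60 lesioned and 20 clean plants. If it doesn't, those numbers reverse, and a key saying three quarters lesioned would mark good observations as errors. Partial suppression would give something between.

The reversal happens in Arabidopsis atips1. Although sid2 is normally recessive, one copy prevents lesions, so a selfed heterozygote gives three clean plants to each lesioned one. A salicylic acid threshold is the probable explanation, but it cannot tell us what sorghum will do.

Before term, genotype a pilot batch and grow all three classes beside the single lesion mutant, matching the classroom's light, day length and plant age. Record the lesion frequencies with zero, one and two suppressor alleles as a, b and c. Put a/4 + b/2 + c/4 in the key as the expected lesioned fraction.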